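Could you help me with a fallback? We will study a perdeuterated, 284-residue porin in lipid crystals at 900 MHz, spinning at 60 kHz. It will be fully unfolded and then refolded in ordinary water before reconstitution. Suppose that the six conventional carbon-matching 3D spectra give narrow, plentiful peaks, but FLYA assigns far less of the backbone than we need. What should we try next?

Most people would blame incomplete back-exchange, but unfolding in ordinary water lets even the core amides pick up protons.

I would look at how much depends on one reference point. When separate observations are joined only through something they share, that thing has to be unique, or nobody can tell which observations go together. Your CA, CO and CB shifts meet only at an amide peak, and among 284 residues many amides will coincide. Similar carbon shifts then leave several possible neighbors. This is probably what can hold automation to about a quarter of such a sequence, and it could lead you to discard a perfectly good sample.

What you should try is a different kind of link, and I would put it in the original booking. If short trials show enough signal, add 4D (H)COCANH and (H)(CO)CACONH, so that each connection rests on a CO and a CA known to belong together. The alternative is 3D (H)N(CA)(CO)NH with (H)N(CO)(CA)NH, which bypasses carbon matching. The evidence is narrow, but either pair, alongside the six, may bring you to around half. More spectra are unlikely to help much, so continue manually after that.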